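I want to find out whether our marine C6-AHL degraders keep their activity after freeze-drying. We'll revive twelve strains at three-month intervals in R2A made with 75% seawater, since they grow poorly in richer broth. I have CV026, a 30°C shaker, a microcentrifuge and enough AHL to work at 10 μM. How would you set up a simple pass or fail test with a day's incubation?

Start by asking whether a strain could ever fail. Your pass will be the absence of a purple halo, and a test that rewards absence is satisfied by anything that silences the signal, including the liquid in the tube. If that liquid is enough, a ruined sample looks the same as a healthy one.

Your revival medium is such a liquid. Sterile seawater R2A can leave no CV026 response to 10 μM C6-AHL after a day. Why it does so is an open question. Add AHL to those cultures and you could go on approving stocks that had lost all their activity.

Use the R2A to revive and grow them, then do the test in phosphate-buffered saline (PBS). Spin 0.5 mL of turbid culture for five minutes at 7,000 × g, take off all the medium, and rinse the pellet. Add 0.5 mL of PBS containing 10 μM AHL and shake for up to 24 hours at 30°C. Check that the pH is under 7.5, then put equal volumes of supernatant into wells in a CV026 overlay and read the next day.

Try each strain this way before drying, because PBS can stress salt-dependent cells and pelleting discards secreted enzymes. At every time point, incubate AHL in PBS without cells too, and award passes only when that tube gives a strong halo.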